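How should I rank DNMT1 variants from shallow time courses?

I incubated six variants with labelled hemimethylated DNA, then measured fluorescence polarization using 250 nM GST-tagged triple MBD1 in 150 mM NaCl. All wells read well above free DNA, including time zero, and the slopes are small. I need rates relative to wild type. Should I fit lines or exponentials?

Neither will help yet. At 150 mM NaCl, triple MBD1 can bind substrate and product about equally, probably through nonspecific electrostatics, so conversion barely changes polarization. Detect at 400 mM NaCl with 1.5 µM protein instead. Rerun the reactions without NaCl, which inhibits DNMT1, and stop aliquots with an equal volume of 3 µM triple MBD1 in 800 mM NaCl. Read after 10–15 minutes. Labs report mixed results, so first verify that known substrate/product mixtures give a clear, linear response. Then convert readings to product and compare initial slopes.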